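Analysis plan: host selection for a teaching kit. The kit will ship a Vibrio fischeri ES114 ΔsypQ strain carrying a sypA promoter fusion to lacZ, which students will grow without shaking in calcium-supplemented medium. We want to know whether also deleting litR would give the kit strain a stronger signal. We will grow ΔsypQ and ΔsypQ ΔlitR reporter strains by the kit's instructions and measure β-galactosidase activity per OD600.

The two planned strains are sufficient. A sypQ deletion becomes a problem when its results are used to describe cells that still make the polysaccharide. In static ES114 cultures with calcium, removing litR roughly doubles sypA reporter activity in the ΔsypQ background but barely raises it in the intact one. Here, however, the strain being shipped lacks sypQ. We are measuring the very cells we care about, in the assay students will use, and no value will be transferred to intact cells.

The analysis will proceed as usual.

1. Grow both strains side by side from independent colonies on several days.
2. Sample as the kit directs, subtract blanks, and calculate activity per OD600.
3. For each day, divide the double mutant's activity by that of the ΔsypQ control.
4. Average the log ratios and convert back to a fold change with a confidence interval.

We will report this as the effect of deleting litR in the kit host, and adopt the double mutant if its signal is reproducibly higher.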